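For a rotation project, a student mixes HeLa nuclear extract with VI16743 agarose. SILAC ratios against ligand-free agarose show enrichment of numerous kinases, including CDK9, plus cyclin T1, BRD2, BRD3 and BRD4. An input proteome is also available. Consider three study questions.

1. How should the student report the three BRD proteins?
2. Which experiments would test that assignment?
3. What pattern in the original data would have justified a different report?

Answer 1. Label all three "putative direct binder, probably through its bromodomains; indirect capture not excluded." VI16743 belongs to a chemically diverse group of kinase ligands that enrich these proteins together, although its evidence stops at enrichment. The familiar BRD4-CDK9 interaction is a weak alternative, because the beads capture CDK9 in any case and neither BRD2 nor BRD3 has the necessary C-terminal motif. Failing to spot an acetyl-lysine mimic does not rule out pocket binding.

Answer 2. Run independent dose series with soluble VI16743, a BET inhibitor and a CDK9-selective inhibitor. Soluble ligand removes targets and partners alike, so it demonstrates only specificity. Direct binding is supported when the BET inhibitor releases the proteins but displacement of CDK9 does not. Choose a BET inhibitor that covers both bromodomains, since a domain-selective one can look weak. Then locate the site with BRD4 Y97A for the first pocket and Y390A for the second.

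Answer 3. Suppose BRD4 had appeared with CDK9 and cyclin T1, while BRD2 and BRD3 were measurable in the input yet unenriched. Capture through the kinase would then be a reasonable report.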